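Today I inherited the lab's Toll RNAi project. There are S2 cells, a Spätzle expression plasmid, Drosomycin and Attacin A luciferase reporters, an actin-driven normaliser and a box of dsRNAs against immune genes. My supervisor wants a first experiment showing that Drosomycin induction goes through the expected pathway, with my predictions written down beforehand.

From the textbook I would predict that Relish knockdown changes nothing. For this promoter in Spätzle-stimulated S2 cells, however, I should expect it to remove most induction, because Relish and Dorsal are both required. Such a drop would not by itself mean contamination, an off-target dsRNA or Imd activation.

My evidence for the pathway must come from nearer the receptors. I predict that MyD88 knockdown will block induction and that PGRP-LC, Imd, Tab2 and Kenny knockdowns will largely spare it. Imd will be my formal negative control. I also expect little effect from Dif.

I will deliver each dsRNA with the Spätzle, Drosomycin and normaliser plasmids and wait about two days. Then I will divide each well's reporter-to-normaliser ratio by that of induced GFP dsRNA wells and multiply by 100, using uninduced wells as the baseline. Separately, I will check that the Imd-side dsRNAs suppress Attacin A after a four-hour exposure to heat-killed E. coli.

Other groups do not all agree on this pattern, so Relish, Dorsal and Dif stay on the plate for me to check. I will recalibrate if I change the stock, promoter or stimulus.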